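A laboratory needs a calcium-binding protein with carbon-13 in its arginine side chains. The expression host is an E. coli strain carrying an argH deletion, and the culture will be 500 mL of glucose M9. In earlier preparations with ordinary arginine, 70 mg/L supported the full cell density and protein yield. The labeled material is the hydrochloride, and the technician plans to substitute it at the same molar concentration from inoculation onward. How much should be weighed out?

Choosing an arginine dose takes special care when the host can make its own. In strains such as BL21(DE3), feedback inhibition does not ensure strong labeling at the dose needed for biomass. Incorporation tends to stay low up to about 40 mg/L and exceed 85% only at 80–120 mg/L, although results differ among laboratories.

This host, however, lacks argH, which encodes the last enzyme of arginine biosynthesis. It cannot dilute the label with arginine made from glucose and ammonium. The dose need only support growth and expression, and the earlier preparations have established that amount.

Proceed as planned. Half a liter at 70 mg/L requires 35 mg of free arginine. Multiplying by 1.2 for the hydrochloride gives 42 mg. Wash the starter cells in M9 to limit carryover of unlabeled arginine, inoculate, and induce as usual. Enrichment should approach that of the supplied amino acid. Confirm it by measuring the intact mass of the purified protein against an unlabeled sample, as for any new labeled batch.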